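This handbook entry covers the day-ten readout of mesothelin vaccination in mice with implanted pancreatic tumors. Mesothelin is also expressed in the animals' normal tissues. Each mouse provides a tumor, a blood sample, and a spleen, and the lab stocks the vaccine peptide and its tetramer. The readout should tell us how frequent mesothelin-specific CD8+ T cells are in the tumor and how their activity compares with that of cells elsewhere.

1. Bleed, then perfuse, so that circulating cells contribute little to the tumor sample. Digest some spleen alongside the tumor to reveal enzyme effects.
2. Count every sample both ways. Stain one aliquot with tetramer. Give another 1 µg/mL peptide for five hours, adding brefeldin A at one hour, and stain for IFN-γ. Strong stimulation can uncover cells that bind tetramer too poorly to be seen.
3. Gate generously on CD3 and CD8, because activation dims both.
4. Subtract backgrounds and record both frequencies, plus tetramer ÷ IFN-γ. Suspect undercounting when this is below one in tumor but around one in blood.
5. Never report IFN-γ ÷ tetramer as percent functional. Staining failure can outweigh cytokine loss, making impaired cells look healthy.
6. Judge function by tenfold peptide titration, normalized to a top dose on the plateau, and by IFN-γ intensity, TNF-α, and CD107a among responders. These reveal weakness that positive counts conceal. Compare with spleen, since blood may also be affected.
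7. Apply no borrowed correction factor. The pattern comes from a single melanoma setting, and both assays can miss cells.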